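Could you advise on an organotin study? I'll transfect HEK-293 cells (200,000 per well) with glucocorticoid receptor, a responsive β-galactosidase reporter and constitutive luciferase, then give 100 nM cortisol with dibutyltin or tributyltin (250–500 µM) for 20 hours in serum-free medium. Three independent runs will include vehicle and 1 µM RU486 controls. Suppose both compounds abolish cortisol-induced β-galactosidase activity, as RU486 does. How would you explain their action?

Matching RU486 makes receptor antagonism tempting, but a reporter also goes silent when its cells die, so the dose needs checking first. Dibutyltin and tributyltin damage mitochondria and membranes, and typically kill cultured cells at around one to a few micromolar. At 250–500 µM you would be roughly a hundredfold or more above that, for 20 hours, with no serum protein to bind any of the compound. I would expect essentially no viable cells to remain.

Your constitutive luciferase should make this clear. RU486 should suppress β-galactosidase while leaving luciferase near its vehicle level. The organotins should drive both towards background, with rounded, detached or lysed cells under the microscope. Normalising would not help, because a ratio of two background signals is meaningless.

If you meant 250–500 nM, a specific effect is much more plausible, though viability would still need confirming. Either way, run a series from roughly 10 nM to 1 µM with a parallel viability assay, and interpret only concentrations that preserve both viability and luciferase. Selective loss of the cortisol response there would justify a ligand-binding assay.

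At the concentrations you have written, I would explain the lost activity as cell death, which tells you nothing about whether either compound acts on the glucocorticoid receptor.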